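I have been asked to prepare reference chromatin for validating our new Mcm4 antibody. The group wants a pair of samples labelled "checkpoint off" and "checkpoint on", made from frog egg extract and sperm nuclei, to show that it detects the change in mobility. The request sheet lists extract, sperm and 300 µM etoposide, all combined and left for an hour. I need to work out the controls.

Would those samples differ only in checkpoint activity? I doubt it. With etoposide there from the outset, topoisomerase II gets stuck on the decondensing chromatin, the nuclei remain small, and less Cdc7 binds whether or not the checkpoint operates. I should give the sperm about 30 minutes at 23 °C, look for formed nuclei, and only then dose.

That may erase the contrast they want, because spare Cdc7 normally keeps Mcm4 phosphorylated despite checkpoint-recruited PP1. The dramatic version probably takes both reduced kinase and increased phosphatase. Even caffeine rescue would only tell me that the checkpoint was required.

For a clear contrast, I can use 100 µM aphidicolin with roughly 0.75 µM PHA-767491, titrated, and write "checkpoint plus partial Cdc7 inhibition" on the tube.

Other groups' results are inconsistent, so I will first try dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. At 60 minutes I will compare nuclear size, bound Cdc7 and the percentage of Mcm4 signal in the band's upper half, confirming checkpoint activation separately.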